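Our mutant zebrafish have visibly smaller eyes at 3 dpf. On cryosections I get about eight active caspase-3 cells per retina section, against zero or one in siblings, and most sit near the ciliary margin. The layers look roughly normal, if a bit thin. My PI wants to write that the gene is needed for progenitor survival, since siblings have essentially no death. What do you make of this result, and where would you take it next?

The increase looks real, provided it holds across animals, but I would write "mutants show increased apoptosis near the ciliary margin" for now. Normal retinas do lose cells, and corpses are cleared quickly, so zero or one per section means little death is visible at that moment. You also haven't yet shown that the dying cells are progenitors, or that their loss makes the eye small.

My first suspicion is that progenitors stall in the cell cycle and then die through p53, a common pattern in small eye mutants affecting replication, splicing or ribosome production. The margin is often hit hardest because it keeps dividing as maternal product runs out. The alternatives are a direct survival requirement, or newborn neurons dying as they differentiate beside the margin.

I would first costain spare sections for caspase-3 with PCNA and HuC/D. Dying cells can lose markers, so score their position too. Then examine 36, 48 and 72 hpf with PH3 and a short EdU pulse. Proliferation defects that precede death favor the cell cycle explanation, whereas death amid normal cycling supports your PI. Count blind in central sections from eight to ten genotyped fish per group, normalize to retinal area or nuclei, and treat each fish as one replicate. Measure body length as well to check for general delay.

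The most informative experiment is to block the death, ideally by crossing into a tp53 mutant, or more quickly with a p53 morpholino. Confirm that the caspase signal actually falls. If eye size and progenitor numbers recover, death is a major cause. If the eyes stay small, there is an underlying growth defect. If death persists, try bcl-xL mRNA, bearing in mind that it fades by 3 dpf.

Before publishing, tie the phenotype to the gene with a second allele or a rescue.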